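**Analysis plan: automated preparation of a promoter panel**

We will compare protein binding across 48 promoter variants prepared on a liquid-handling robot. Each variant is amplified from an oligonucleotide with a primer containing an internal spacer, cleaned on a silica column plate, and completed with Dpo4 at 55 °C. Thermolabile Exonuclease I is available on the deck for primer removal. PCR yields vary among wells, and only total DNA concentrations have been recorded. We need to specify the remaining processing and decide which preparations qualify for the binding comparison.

**Processing decision.** Every well will pass through a second column plate before it receives exonuclease. Total DNA readings do not reveal residual primer, and the first plate cannot be trusted to have removed it all. Direct dispensing would be acceptable only for wells shown to lack detectable primer by denaturing PAGE with SYBR Gold.

**Rationale.** Dpo4 retains activity when the deck cools to 37 °C, where brief complementarity between primers becomes sufficient for pairing. With dNTPs present, extension may outpace digestion and yield primer dimers. These are not substrates for Exonuclease I and may be recovered with the product. Wells with more unused primer could then contain more contaminating DNA, which could be mistaken for a difference between promoters. A short heating step would leave the thermostable polymerase active.

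**Workflow.**

1. The robot will transfer reactions to the column plate as soon as the 55 °C incubation finishes, removing polymerase and dNTPs.
2. Eluates will be adjusted to 1X ThermoPol buffer and sampled for electrophoresis.
3. Cooled wells will receive Thermolabile Exonuclease I at 0.5 µl per 100 µl, followed by a 4-minute incubation at 37 °C.
4. The plate will rest on ice until the heater reads 80 °C and will then be heated for 1 minute.
5. A final column plate will be washed twice and eluted with 10 mM Tris-HCl, pH 8.0.

**Acceptance criteria.** Paired samples taken before and after digestion will be examined on native and denaturing gels. A variant will enter the comparison only if it shows full-length DNA, no primer and no new short species. Preparations with a new band between primer and product will be gel-purified or remade.

**Uncertainty.** This precaution derives from qualitative observations in one laboratory, and no tolerable primer level is known. We will therefore inspect every variant.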